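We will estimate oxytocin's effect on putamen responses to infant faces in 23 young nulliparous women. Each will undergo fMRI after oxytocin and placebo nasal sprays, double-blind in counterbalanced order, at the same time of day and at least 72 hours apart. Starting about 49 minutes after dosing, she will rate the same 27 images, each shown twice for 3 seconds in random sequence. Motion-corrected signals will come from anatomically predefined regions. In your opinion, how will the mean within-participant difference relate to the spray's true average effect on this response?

The mean within-participant difference should be an essentially unbiased estimate of the spray's true average effect in such women, at this dose and delay, differing from it mainly through sampling error.

Each woman serves as her own control, which removes stable individual differences. Blinding and matched timing protect the comparison, and predefined regions avoid the inflation that comes from choosing the most responsive voxels.

Familiarity with the faces or scanner could well change second-session responses. However, that change favours oxytocin in one order and placebo in the other, so it cancels. With a 12 to 11 split, only one twenty-third of the session effect remains, which is negligible. Carry-over would not cancel in the same way, but it would require a single dose to keep acting for three days. Oxytocin clears from plasma with a half-life of minutes, and the spray's acute effects last hours at most, so the washout is ample.

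Report the paired mean with its 95% confidence interval, which will extend roughly 0.43 standard deviations of the individual differences on either side.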